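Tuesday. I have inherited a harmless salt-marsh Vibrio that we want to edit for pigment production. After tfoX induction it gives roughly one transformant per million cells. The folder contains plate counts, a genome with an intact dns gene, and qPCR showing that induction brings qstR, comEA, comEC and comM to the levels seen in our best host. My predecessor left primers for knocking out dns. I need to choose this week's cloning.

Delete dns, as my predecessor intended. I would hold off if this strain might be short of QstR, because TfoX cannot fully activate the uptake genes without it, and expressing the two together would be the quicker experiment. But the qPCR shows qstR and its targets already responding normally, so there is no shortage to correct. Destruction of the donor is the reasonable next suspect. I will build the knockout, give it and its parent identical DNA, and compare log transformants per viable cell across replicate cultures.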